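A total overstates the component it is named after whenever something else contributes. When virus-like particles are chemically tagged with dye, for example, cell-derived vesicles that purify alongside them can take nearly all the label. Bulk fluorescence then suggests well-labelled particles, although most carry little. The instrument cannot tell where the dye went.

**Exercise**

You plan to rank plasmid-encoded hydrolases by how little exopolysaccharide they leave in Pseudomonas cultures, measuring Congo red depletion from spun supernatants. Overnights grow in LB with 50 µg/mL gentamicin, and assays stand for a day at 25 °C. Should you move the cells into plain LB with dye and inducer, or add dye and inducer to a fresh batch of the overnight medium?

**Solution**

Depletion is also a total, and any second destination for dye inflates it. Polysaccharide corresponds to the particles, and gentamicin to the vesicles, because it can precipitate Congo red. An effective hydrolase could therefore seem to leave plenty of polysaccharide and be discarded.

Choose plain LB. Unlike vesicles, this competitor is something you add, so you can leave it out. Keep gentamicin in the overnights, then pellet and resuspend the cells without it. Start at OD600 0.05 with 40 µg/mL dye, omitting gentamicin from every assay culture and control. A gentamicin blank is no substitute, since cells may change how much precipitates.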